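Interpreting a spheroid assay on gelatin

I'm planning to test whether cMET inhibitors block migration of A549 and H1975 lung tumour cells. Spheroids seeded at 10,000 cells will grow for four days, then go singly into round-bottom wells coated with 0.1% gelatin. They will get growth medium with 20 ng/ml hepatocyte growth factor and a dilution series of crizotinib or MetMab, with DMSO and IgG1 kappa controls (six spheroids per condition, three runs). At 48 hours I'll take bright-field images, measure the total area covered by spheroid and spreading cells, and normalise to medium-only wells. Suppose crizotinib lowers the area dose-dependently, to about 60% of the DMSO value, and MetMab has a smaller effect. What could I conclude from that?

I'll start with where the measured area comes from. Cells in the four-day spheroid can stay in the core, crawl onto the gelatin, divide, or die and detach. Those that crawl out gain space and nutrients, and they sit in growth medium with hepatocyte growth factor, which promotes division and survival as well as movement. The final image merges all these fates into one outline.

Could division alone account for a 40% deficit? These lines double roughly every one to two days as monolayers, so the spreading cells could multiply about two- to fourfold in 48 hours. Reaching 60% of the control cell number takes only about three quarters of a doubling lost. The core grows more slowly and area won't track number exactly, but the available growth effect is about as large as the whole result. Normalising to medium-only wells doesn't remove it, and neither does subtracting the starting area.

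Then I wonder about cells lost from the outline. Crizotinib inhibits cellular MET at roughly tens of nanomolar, whereas at micromolar concentrations it hits other targets and can arrest or kill cells. That would also give a smooth dose response. MetMab is more selective, so its smaller effect could mean that part of crizotinib's action is unrelated to MET, although incomplete ligand blockade or poorer antibody penetration could produce the same ranking.

I could conclude that crizotinib reduces spheroid outgrowth more than MetMab at the doses tested, but not that either blocks migration, or that crizotinib's effect runs through MET. To isolate movement, I'd image at time zero and over the first 12 to 18 hours, ideally tracking cells, and repeat with division arrested by a non-lethal mitomycin C treatment. I'd also measure live cell number and phospho-MET across the doses. Slower spreading at doses that suppress phospho-MET, with cell number unchanged, would support the migration claim.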